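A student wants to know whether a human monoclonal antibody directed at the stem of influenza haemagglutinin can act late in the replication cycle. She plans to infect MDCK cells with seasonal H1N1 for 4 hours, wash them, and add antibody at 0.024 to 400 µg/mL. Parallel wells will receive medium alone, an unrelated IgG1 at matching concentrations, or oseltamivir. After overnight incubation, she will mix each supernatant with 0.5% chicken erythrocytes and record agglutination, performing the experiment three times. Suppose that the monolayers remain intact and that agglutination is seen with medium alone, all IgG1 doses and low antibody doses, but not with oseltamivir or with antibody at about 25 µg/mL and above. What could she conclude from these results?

I start with what the assay senses: haemagglutinin heads on particles bridging sialic acids on red cells. A negative well therefore means either few free particles or particles that cannot bind. Since the antibody remains in the supernatant, could it be hiding virus released normally? A head-directed antibody easily could, but stem antibodies leave the receptor site exposed and characteristically lack haemagglutination-inhibiting activity. This one would have to abolish agglutination at 25 µg/mL, through masking or clumping, which would be unusual. If it had no effect on virus output, I would expect the wells to agglutinate. Adding antibody to medium-only supernatant just before the red cells would confirm this cheaply.

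Next I ask whether blocking entry could give the same pattern. By four hours the inoculum has entered and fused, so that round is beyond reach. Blocking later rounds would matter if only a few cells were initially infected and trypsin allowed spread. An overnight release assay normally uses enough virus to infect most cells, so the first round supplies the signal. She should state the multiplicity and trypsin conditions, because a low-inoculum, multicycle version would not isolate a late step.

The intact monolayers argue against loss of producer cells, the unrelated IgG1 excludes a general immunoglobulin effect, and oseltamivir shows that the assay can detect a release block. Such a block is also plausible, since IgG bound to the stem can obstruct neighbouring neuraminidase or cross-link budding particles.

So, under the usual single-cycle conditions, I would conclude that the antibody acts after entry to reduce the release of virus at about 25 µg/mL and above, most likely by hindering egress. That concentration marks where output falls below the agglutination threshold, so it is neither an IC50 nor evidence of complete blockade. The results do not distinguish neuraminidase obstruction from tethering at the cell surface.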